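**Interpreting a weak signal**

A poor guanidine yield might be blamed on an unreactive amine. Yet when tetramethylpiperidine serves as the base for coupling a secondary amine, the base itself captures the reactive intermediate and diverts it into side products.

A faint test strip likewise suggests little target. But if one antibody does both detection and capture, surplus detector can weaken the line, probably by occupying the capture sites. Both shortfalls point to a rival within the recipe.

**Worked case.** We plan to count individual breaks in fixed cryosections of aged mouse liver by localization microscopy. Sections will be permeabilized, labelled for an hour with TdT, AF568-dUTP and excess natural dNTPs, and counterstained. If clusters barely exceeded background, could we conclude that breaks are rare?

Two substrates here seek the same reactive site, so low output may only reveal which one lost. The DNA end corresponds to the intermediate, and natural dNTPs to the intruding base. In fixed cells they probably enter tails much faster than the bulky dye, leaving some ends dark. If sections behave similarly, damaged liver could look intact, so the conclusion would be unsafe.

The chemist replaces the rival, but whether omitting dNTPs helps is unknown. Instead, relabel adjacent sections with dye in excess, 50 µM against 10 µM total dNTPs, for about 12 hours at 37 °C in a dark, humid chamber. Include no-TdT controls. If the first recipe missed ends, background-subtracted counts should rise. Vary dNTPs and time until they level off.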